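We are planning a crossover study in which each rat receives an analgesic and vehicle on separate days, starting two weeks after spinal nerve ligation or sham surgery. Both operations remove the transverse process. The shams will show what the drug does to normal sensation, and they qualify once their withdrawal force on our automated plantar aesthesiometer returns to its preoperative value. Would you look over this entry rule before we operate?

Your instrument ends its ramp at withdrawal, so it could admit shams that still react excessively to stronger forces. An apparent drug effect on normal sensation might then be relief of surgical hyperalgesia. Not every lab finds this lingering effect, so test for it before dosing.

1. Add age-matched unoperated rats, and test everyone's hind paws before surgery and on day 14.
2. Work upward through manual filaments from 0.008 to 100 g, continuing past withdrawal and noting passive lifting. Give five applications each, at least five seconds apart.
3. Grade reactions as 0 (none), 1 (slight contraction), 2 (withdrawal), 3 (moving away) or 4 (licking or biting).
4. Plot max(mean grade − 1.2, 0) against force. Take the area between the preoperative force averaging 1.2 and the strongest filament, keeping limits and scale fixed.
5. Subtract baseline area from day-14 area, examining both signed and zero-floored changes.

Accept the shams as recovered only if the confidence interval for their operated-side excess over unoperated rats excludes anything beyond normal retest variation. Otherwise, consider starting at four weeks and retest first.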